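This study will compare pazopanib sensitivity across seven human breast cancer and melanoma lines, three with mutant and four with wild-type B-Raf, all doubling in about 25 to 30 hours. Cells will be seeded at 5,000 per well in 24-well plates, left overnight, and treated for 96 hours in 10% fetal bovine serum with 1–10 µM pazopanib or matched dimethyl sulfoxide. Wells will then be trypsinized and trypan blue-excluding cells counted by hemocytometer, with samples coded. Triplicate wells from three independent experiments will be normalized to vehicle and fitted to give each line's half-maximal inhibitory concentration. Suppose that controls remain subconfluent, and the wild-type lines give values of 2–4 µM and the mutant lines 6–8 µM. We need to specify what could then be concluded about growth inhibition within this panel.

We will conclude that, within this panel, pazopanib inhibits net growth more potently in the wild-type B-Raf lines, by roughly two- to threefold.

Dye exclusion could mislead if many arrested or dying cells were scored as growing, but the endpoint is the absolute number of intact cells relative to vehicle. Over three to four doublings, both arrest and death lower that number substantially, so it measures growth inhibition directly. Similar doubling times, subconfluent controls and coded counting make the lines comparable, and both ranges lie within the tested doses. We will report each line's value with its confidence interval, describing the pattern as an association with B-Raf status in these seven lines.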